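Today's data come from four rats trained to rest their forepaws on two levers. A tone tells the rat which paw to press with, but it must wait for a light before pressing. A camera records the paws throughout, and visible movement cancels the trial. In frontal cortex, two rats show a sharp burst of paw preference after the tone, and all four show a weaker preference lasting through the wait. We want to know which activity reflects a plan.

You might take all of it for planning, since we cancelled trials with movement. But a threshold only caps movement size. A rat can twitch the instructed paw and still pass, and the command or its sensory feedback can look like preparation.

So begin with the paws. Extract continuous luminance and centroid position for each, referenced to a moment before the tone, because a later reference can hide an early twitch. Now comes the step that matters most. One rat at a time, using only accepted trials, predict the instructed paw from motion with cross-validated linear discriminant analysis. Cover both tone and delay, and compare accuracy with shuffled labels. Decode any other instructions too. Inspect each paw's traces, since only one may move, and compare their timing with the neural burst.

Does the burst occur in rats whose motion tells you nothing? Rest your planning claims on those animals. Wherever motion predicts the paw, call the tuning possibly movement-related. Remember that isometric contraction requires electromyography, and that without saved traces, small movements remain unexcluded.

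Because our rats disagree, we also extract what they share. For each area, fit demixed principal component analysis, which separates activity by task factor, to each rat and to the pooled neurons. Cross-validate the regularization and take enough components to capture most variance, say 30. Concatenate each component's time courses across conditions. Keep pooled components whose absolute correlation with some component in every rat reaches 0.6, and try nearby cutoffs.

Reconstruct each rat's activity as FDX, where X holds its centered firing rates, and D and F are the retained decoder and encoder weights for its neurons. Reassess tuning, and report the discarded components, their variance, and which rats drove them.

Be modest about the outcome. This filter removes real individual differences and keeps shared artifacts, so agreement is partly built in. And a twitch that accompanies a burst is still only a correlation.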